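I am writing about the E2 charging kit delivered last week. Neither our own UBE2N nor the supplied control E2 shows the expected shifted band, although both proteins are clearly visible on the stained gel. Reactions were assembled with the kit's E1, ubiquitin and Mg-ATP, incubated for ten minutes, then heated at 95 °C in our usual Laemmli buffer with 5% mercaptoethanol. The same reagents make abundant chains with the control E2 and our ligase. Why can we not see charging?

Your sample buffer is almost certainly destroying the charged E2. Ubiquitin is attached to the active-site cysteine by a thioester, which hot mercaptoethanol readily cleaves. Chains survive because they have isopeptide bonds. Their formation suggests that the kit works, but charging itself needs the direct test below.

1. Repeat the ten-minute reaction without ligase, using roughly 0.1 µM E1, 5 µM E2, 50 µM ubiquitin and 2 to 5 mM Mg-ATP at pH 7.5 and 30 to 37 °C. Keep DTT at or below about 0.1 mM, and include a reaction without ATP.
2. Stop half in freshly made SDS sample buffer without reducing agent, and leave it unheated. Boil the other half in your usual buffer.
3. Run about 1 µg of E2 per lane promptly, preferably on a Bis-Tris gel without antioxidant, since neutral pH preserves thioesters. Leave an empty lane between the two sets because mercaptoethanol diffuses sideways.

Look for an ATP-dependent band about 8 to 10 kDa above the E2, near 26 kDa for untagged UBE2N, that disappears on reduction. Leave out UBE2N's UBE2V partner, which is not needed for charging and can deplete the thioester band.

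If the shift is weak for both E2s, desalt the stocks to remove carried-over thiols and try 2, 5 and 15 minutes. If only UBE2N fails, its cysteine may be oxidised, so treat it with 5 mM DTT, desalt and retry.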